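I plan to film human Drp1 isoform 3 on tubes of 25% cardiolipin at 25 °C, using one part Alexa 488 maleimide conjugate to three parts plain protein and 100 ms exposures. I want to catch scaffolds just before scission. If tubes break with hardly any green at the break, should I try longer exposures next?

Consider first that the molecules you see needn't be the ones doing the work. When tagging disables a protein, its untagged companions carry on, and the reaction looks healthy. Your plain Drp1 could be cutting in scaffolds that contain little conjugate, so longer exposures would still underreport them.

Alexa 488 maleimide can wipe out Drp1's lipid-stimulated GTPase activity. Experience varies among labs, so your next experiment should be on the undiluted conjugate. Measure phosphate release at 1 µM protein, with and without cardiolipin liposomes at 100 µM lipid, alongside wild type. Also see whether it stays on tubes after ten minutes and a wash.

If stimulation or binding is missing, change probes and retest. BODIPY-FL iodoacetamide can preserve stimulation but may aggregate the protein. GFP costs activity at either end, though 0.5 µM C-terminal mEGFP fusion with 0.5 µM plain Drp1 is one combination that works.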